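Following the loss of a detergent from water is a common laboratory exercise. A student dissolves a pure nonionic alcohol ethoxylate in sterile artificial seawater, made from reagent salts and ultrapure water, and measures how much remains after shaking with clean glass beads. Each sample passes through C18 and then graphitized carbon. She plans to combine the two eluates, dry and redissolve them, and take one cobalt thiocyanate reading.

Eluates need separate assays when a sample contains surfactant classes that interfere with one another. Anionics mask cationics, and cationics exaggerate nonionic readings, so mixing would undo the partial separation that the cartridges provide.

Here the only surfactant is nonionic. Both cartridges collect the same material, and there are no cationics to exaggerate its color. The student should combine the eluates as planned. She subtracts the procedural blank, divides by the calibration slope, and multiplies by the ratio of extract volume to sample volume. A standard carried through the procedure shows her recovery.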